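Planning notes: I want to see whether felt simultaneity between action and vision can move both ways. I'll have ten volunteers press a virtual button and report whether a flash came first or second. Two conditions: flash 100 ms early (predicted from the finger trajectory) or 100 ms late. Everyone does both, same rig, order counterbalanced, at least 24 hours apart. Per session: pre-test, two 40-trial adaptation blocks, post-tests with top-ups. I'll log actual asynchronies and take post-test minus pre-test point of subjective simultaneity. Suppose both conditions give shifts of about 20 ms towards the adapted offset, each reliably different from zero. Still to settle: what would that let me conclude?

My first worry is carry-over. If adaptation to the late flash survived until the second session, its decay could look like adaptation to the early flash. But it would have to survive at least 24 hours of ordinary, undelayed action and then fade between that day's pre-test and post-test. Any stable remnant is subtracted out by the fresh baseline. Only five people have that order, so explaining a 20 ms group mean would take about 40 ms each, twice the delay effect itself. That is implausible after just 80 adaptation trials plus top-ups.

I also wonder whether the predicted flashes really lead the press. Prediction errors of a few tens of milliseconds would blur a 100 ms lead without usually reversing it, and my logs will show this. A constant rig latency cancels in the post-test minus pre-test difference, while a general drift would push both conditions the same way.

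Finally, order judgements can shift through a changed decision criterion as well as changed sensory timing. That limits what I can say about mechanism, but leaves the measured shift intact.

I could conclude that judged simultaneity between action and vision recalibrates in both directions, towards leading as well as lagging flashes, by about 20 ms, or a fifth of the nominal offset. I would describe the two shifts as similar in size, without claiming that ten volunteers establish exact symmetry.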